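A tube of dye-labelled virus-like particles can glow brightly although few of those particles are detectably labelled. Cell vesicles, purified along with them, can take nearly all the dye. Imaging particles individually reveals this. Any pooled signal may belong almost entirely to something other than its supposed source.

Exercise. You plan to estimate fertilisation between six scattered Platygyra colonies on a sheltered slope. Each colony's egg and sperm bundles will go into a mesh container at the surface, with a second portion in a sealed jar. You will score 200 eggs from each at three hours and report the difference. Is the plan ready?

Solution. The count pools embryos whatever their origin, so any source that the jar misses inflates the difference. Outcrossed embryos correspond to the virus-like particles, and selfed embryos to the vesicles, because parental sperm is collected with the eggs. Colonies that exchange no sperm could appear to be mating.

The plan is therefore incomplete. A few percent fertilisation can be entirely selfing even when the jars show none, and selfing can appear hours late. Score again at six hours, but establish the sperm source from individual offspring. Genotype larvae, mothers and neighbours at several hundred SNPs, including each mother as a candidate father. Multiply total fertilisation by the outcrossed share. Without genotypes, report only an upper bound that could all be selfing.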